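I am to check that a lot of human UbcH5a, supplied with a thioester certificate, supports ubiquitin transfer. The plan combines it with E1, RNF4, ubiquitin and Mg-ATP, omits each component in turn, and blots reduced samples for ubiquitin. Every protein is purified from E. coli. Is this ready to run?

A stray host E2 would be the obvious fear, but E. coli has no ubiquitin-conjugating system to contribute one.

I pause over the no-E2 lane, because taking away a protein tests everything about it at once. For that to fool me, the mixture would need a way to make conjugates that benefits from the protein without using its active site. Truncated HUWE1 can apparently do this, giving a smear with an unchargeable E2 variant. With that HECT ligase, I would want a dead E2 alongside evidence of charging.

RNF4, though, is a RING ligase and an established partner of UbcH5a. It has no catalytic cysteine, and works by positioning a charged E2 so that ubiquitin passes directly to the acceptor. Since UbcH5a is the only E2 present, its chemistry has to supply the conjugates.

I'll run the plan as written. If the smear appears in the complete reaction and the dropouts are clean, I'll pass the lot.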